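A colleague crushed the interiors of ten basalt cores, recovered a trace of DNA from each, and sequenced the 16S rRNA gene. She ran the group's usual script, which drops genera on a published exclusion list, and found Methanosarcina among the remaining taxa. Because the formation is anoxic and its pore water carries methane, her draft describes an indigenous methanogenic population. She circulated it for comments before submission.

The word "indigenous" is not yet supported. Extraction blanks can contain archaea, methanogens included, which lists built from bacterial work overlook. Passing the script therefore says nothing about origin, and methane cannot settle it. She should sequence blanks with primers that detect archaea, using leftover reagents from the same lots as a partial substitute if necessary, and compare exact variants before filtering. Variants recurring in cores but missing from suitable laboratory and drilling controls are probable residents. Hers may be real, but until then the draft should call their origin unresolved.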